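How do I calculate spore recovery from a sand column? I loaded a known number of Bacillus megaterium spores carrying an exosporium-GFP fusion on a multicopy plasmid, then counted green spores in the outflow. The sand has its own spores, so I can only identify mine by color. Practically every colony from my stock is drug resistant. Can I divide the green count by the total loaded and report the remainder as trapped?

Not yet, because any dark spores that passed through would count as trapped. Plasmid fusions can leave a substantial share unlabeled even when resistance exceeds 99%. Pick a few hundred stock spores in brightfield and find the fraction, p, that fluoresce above an untagged control. Recovery is then green spores recovered / (p × total loaded), provided dark and bright spores travel alike. For future runs, use a single-copy chromosomal fusion, which tends to be dimmer but labels upwards of 90%. Evidence across species is thin, so measure p for that stock as well.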